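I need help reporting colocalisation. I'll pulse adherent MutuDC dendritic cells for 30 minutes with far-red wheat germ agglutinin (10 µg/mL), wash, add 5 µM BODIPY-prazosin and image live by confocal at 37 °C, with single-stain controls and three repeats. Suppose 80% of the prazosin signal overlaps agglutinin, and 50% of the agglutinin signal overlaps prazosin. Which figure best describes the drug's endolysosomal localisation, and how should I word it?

The two figures have different denominators. The 80% describes how much probe signal lies in agglutinin-labelled structures, while the 50% describes how much of the marker lies in probe-positive structures. A question about where the drug goes calls for the first. The lower reverse figure is unsurprising, because agglutinin also labels surface membrane and early endosomes, where a weak base should accumulate little.

The marker is not a perfect map of the endolysosomal system. Washing leaves some agglutinin on the plasma membrane, and a 30-minute pulse may miss older lysosomes. These errors act in opposite directions and need not cancel. However, surface or chance overlap could explain most of the 80% only if the probe were largely peripheral or the agglutinin mask filled much of the cell. Coincident intracellular puncta in confocal sections would make that unlikely, and excluding the cell outline checks it with the same images. Missed lysosomes would make the figure conservative. Bleed-through should be small with these dyes and is covered by the single-stain controls.

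The measured signal also differs from the amount of drug. BODIPY changes prazosin's lipophilicity, its brightness can vary with concentration and surroundings, and thresholding discards faint diffuse fluorescence. These effects would not cancel between vesicles and cytoplasm, so the percentage belongs to the conjugate's detected fluorescence. They limit the wording without changing which coefficient is appropriate.

The figure to report is 80%. Suitable wording is: "In live MutuDCs, 80% of above-background BODIPY-prazosin fluorescence overlapped wheat germ agglutinin after a 30-minute labelling pulse (Manders' coefficient 0.80), consistent with predominantly endolysosomal localisation of the probe." The imaging time, thresholds and spread across the three repeats should accompany it, with the reciprocal coefficient of 0.50 given as secondary information.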